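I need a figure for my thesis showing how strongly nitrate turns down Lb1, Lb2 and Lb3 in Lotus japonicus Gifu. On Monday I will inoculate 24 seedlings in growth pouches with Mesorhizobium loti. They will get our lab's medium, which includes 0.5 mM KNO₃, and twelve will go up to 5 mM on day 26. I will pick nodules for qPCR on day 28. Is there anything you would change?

Leghemoglobin transcripts respond to nitrate levels too low to hinder nodulation, falling by around one to two thirds after two days at 0.5 mM. Your controls could thus start out repressed, shrinking the effect in your figure.

Use nitrogen-free medium in every pouch from Monday. On day 26, leave six plants unchanged, give six 5 mM KNO₃, give six 5 mM KCl as a salt control, and give six 0.5 mM KNO₃ as a treatment in its own right. Calculate each gene's fold repression by dividing its normalized expression in the unchanged plants by that in the treated plants.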